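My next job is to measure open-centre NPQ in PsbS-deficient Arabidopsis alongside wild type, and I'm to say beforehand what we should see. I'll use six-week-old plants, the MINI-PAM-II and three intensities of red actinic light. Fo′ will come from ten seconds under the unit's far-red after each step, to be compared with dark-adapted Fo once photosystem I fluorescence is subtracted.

Anyone would ask about chloroplast avoidance mimicking quenching, but that is a blue-light response and I'm using red.

I'm less comfortable that my baseline and my test reading have different hardware active. If activating it nudges the instrument's scale, the nudge competes with the real change, and the weakest responder suffers most.

This model's far-red can turn the measuring light up a little, inflating Fo′. Uncorrected, then, I'd expect wild type to look low and the mutant to look nearer zero than it is. It could even go negative at the weakest step. I might end up reporting that open centres can't be quenched without PsbS.

I can't guess the size of the effect on our unit. I'll get it from an inert fluorescent standard at the run settings, as signal with far-red over signal without, and divide the far-red readings by that before any subtraction. I'll also add pulses every 30 seconds for five minutes of recovery and, using only reopened points, regress Fm/F′ − 1 on Fm/Fm′ − 1 per leaf. My forecast is an open-to-closed ratio near two-thirds in wild type and a little under half in the mutant. Those are only plausibility checks, and the real test is whether each slope matches its corrected direct ratio.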